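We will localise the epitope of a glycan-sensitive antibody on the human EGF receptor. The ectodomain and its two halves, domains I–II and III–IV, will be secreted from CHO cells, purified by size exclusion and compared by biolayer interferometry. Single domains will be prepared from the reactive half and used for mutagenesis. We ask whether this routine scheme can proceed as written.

Review: The scheme branches once and never revisits the rejected branch. That is safe only if a negative fragment guarantees negative parts, and glycoproteins don't always oblige. Construct limits may influence which surfaces are open or which sugars are built, though both ideas are conjecture.

Here one flat sensor trace would dismiss two domains. If the true site were among them, you would either stall or pursue incidental binding in the other half.

On coronavirus spike, an antibody can fail on a subunit and bind strongly to a domain inside it, even when one host makes both. The evidence is limited to a few antibodies, and I can only suspect the same of your receptor. Settle it by preparing all four domains at the outset and measuring them alongside the halves and ectodomain, with a control antibody for each.

Regard a reactive domain as provisional. Mutate every N-linked site in it individually, including those bearing complex glycans. Then rebuild the mutations that weaken binding, singly and together, in the full ectodomain, and assign the epitope only if binding falls there too.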